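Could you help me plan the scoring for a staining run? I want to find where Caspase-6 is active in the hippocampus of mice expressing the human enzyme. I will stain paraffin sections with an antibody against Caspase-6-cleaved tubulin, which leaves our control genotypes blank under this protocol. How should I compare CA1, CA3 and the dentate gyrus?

Set one threshold from control sections stained in the same run, and count signal above it as evidence of Caspase-6 activity. A cleavage-site antibody misleads when it stains tissue that should lack its target. Tau-C6g, against D13-cleaved human Tau, does this in paraffin sections of wild-type mouse brain. Yours is a different antibody and your control genotypes are blank, so the usual reading holds. Keep imaging settings fixed, measure the positive area fraction in each region, average the sections within each mouse, and go ahead with the regional comparison.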